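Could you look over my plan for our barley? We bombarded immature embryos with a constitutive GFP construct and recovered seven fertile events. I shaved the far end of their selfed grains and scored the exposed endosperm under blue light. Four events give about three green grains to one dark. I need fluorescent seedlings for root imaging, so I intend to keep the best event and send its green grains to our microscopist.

Counting each green grain as a fluorescent seedling will probably overstate your supply. Bombarded inserts can express in endosperm yet stay dark in the embryo, despite a constitutive promoter and 3:1 segregation. In wheat, expect roughly a tenth fewer overall, with occasional events failing completely. Barley rates may differ, so keep all four events and check each.

Germinate embryo halves from green and dark grains, recording both tissues for every grain. Multiply your green grain stock by the fraction of tested green grains that gave fluorescent seedlings. Send only seedlings whose roots glow.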